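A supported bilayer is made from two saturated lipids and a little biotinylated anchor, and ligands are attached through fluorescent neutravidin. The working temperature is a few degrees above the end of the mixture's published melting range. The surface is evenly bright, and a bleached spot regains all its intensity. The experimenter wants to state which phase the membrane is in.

Consider what each measurement depends on. The mobile fraction, R = (final − postbleach)/(prebleach − postbleach), counts the anchors that can exchange with their surroundings. Anchors can travel around solid islands, so R stays near one while the fluid remains connected. Islands below optical resolution also leave the brightness even.

Detours do take time, however. For a brief, uniform circular bleach of radius w and recovery half-time t, D = 0.224w²/t. At equal radius, therefore, D/D(reference) = t(reference)/t. Measure this ratio against a fully fluid bilayer with the same support, anchor fraction, protein loading and temperature. A ratio reproducibly below one suggests obstacles.

The published melting range cannot exclude these, because it describes bare lipid, and binding neutravidin can apparently create gel nanodomains. It follows that the decisive measurement must include the protein. Take atomic force micrographs about 3 µm wide at the working temperature, add neutravidin at your usual loading, wait an hour, and image again.

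Gel identity is only inferred, so check that new patches disappear reversibly on warming and are absent from the coated reference.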